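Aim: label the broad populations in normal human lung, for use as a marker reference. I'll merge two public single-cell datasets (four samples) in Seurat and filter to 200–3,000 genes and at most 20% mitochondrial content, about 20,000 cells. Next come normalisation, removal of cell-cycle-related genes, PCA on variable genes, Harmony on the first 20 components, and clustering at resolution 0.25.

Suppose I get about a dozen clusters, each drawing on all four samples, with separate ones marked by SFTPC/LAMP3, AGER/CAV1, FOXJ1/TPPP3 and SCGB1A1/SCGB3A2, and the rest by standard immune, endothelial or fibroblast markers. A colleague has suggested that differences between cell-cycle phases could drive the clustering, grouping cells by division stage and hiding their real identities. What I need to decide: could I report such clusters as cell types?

Clustering groups cells by the largest coordinated differences in their variable genes. In lung, these are mainly lineage programmes: epithelial, immune, endothelial and stromal cells differ in hundreds of genes, many of them strongly expressed. Division adds a narrower programme, including MKI67, TOP2A and replication genes, and only in cells that are cycling.

For phase to override identity, a substantial share of cells would have to be dividing, and that signal would have to outweigh the differences between them. This can happen in a cultured line or among similar, rapidly growing progenitors. Normal adult lung turns over slowly, with roughly a few percent of cells or fewer cycling at once, so most have no phase difference to be sorted by. Removing cell-cycle genes before PCA weakens the signal further, and a resolution of 0.25 favours broad divisions. At most, I would expect a small proliferating group, which would leave the other identities intact.

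The supposed result also answers my colleague directly. Clusters defined by phase would mix lineages and be distinguished by division genes. Mine would separate surfactant-producing, ciliated and secretory cells by their own markers, which division stage cannot explain. Each also draws on all four samples, so none is peculiar to one sample or dataset.

Yes, I could report these clusters as broad cell types. The labels would be alveolar type 2 for SFTPC/LAMP3, alveolar type 1 for AGER/CAV1, ciliated for FOXJ1/TPPP3 and club/secretory for SCGB1A1/SCGB3A2, with the immune, endothelial and fibroblast clusters named from their standard markers. No further cell-cycle correction is needed for this reference.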